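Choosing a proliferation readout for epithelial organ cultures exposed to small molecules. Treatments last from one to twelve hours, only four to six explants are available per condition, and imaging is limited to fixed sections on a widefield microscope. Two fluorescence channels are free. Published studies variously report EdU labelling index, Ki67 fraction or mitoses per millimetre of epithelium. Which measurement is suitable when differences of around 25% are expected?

Use the EdU labelling index. It typically gives many more positive cells than a mitotic count, which matters for a 25% difference, and it responds within hours. Ki67 changes too slowly for these treatments. Mitoses per millimetre are sparse, depend on tissue shape and can rise with mitotic arrest.

Add 10 µM EdU for the final hour of every treatment, or use 30 minutes throughout if a pilot shows even penetration. Detect it in one free channel and use the other for a nuclear stain. If DAPI is already accommodated, add an epithelial marker or pH3. The latter is the better readout for effects on mitosis itself, which EdU can miss at early times.

Count positive nuclei as a fraction of all epithelial nuclei, aiming for about 1,000 per explant across spaced sections, blind and in matched regions. Sections of 5 to 7 µm limit overlap on widefield. Keep exposures fixed, since slowed DNA synthesis may dim the signal before the fraction changes.

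Treat each explant as one replicate and use time-matched vehicles. Four to six per group gives roughly 80% power only if the between-explant standard deviation is about 10 to 14% of the mean. If your pilot is noisier, pair explants by donor and concentrate them on fewer time points.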